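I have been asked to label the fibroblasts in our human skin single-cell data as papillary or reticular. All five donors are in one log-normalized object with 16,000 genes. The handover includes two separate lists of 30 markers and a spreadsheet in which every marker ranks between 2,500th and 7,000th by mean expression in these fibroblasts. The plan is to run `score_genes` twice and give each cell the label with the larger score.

Can these two scores be compared directly? With states this similar, a small offset could decide the label. That happens when markers fall in the highest of the 25 expression bins from which controls are drawn. That bin covers such a wide range that its genes make poor controls for one another, so each list gets its own baseline. In that case I would use Adjusted Neighborhood Scoring, which gives each marker 100 closely matched controls.

Here, though, 16,000 genes over 25 bins puts roughly the first 640 in the top bin. My most abundant marker ranks 2,500th. Both lists lie in narrow bins, where the controls already resemble the markers, so that source of offset is absent.

I will run `score_genes` as planned on the five donors together and take the larger score. As usual, I will confirm that each score averages near zero and plot both by cluster. I will also hand back the continuous values, since some fibroblasts may lie between the two states.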